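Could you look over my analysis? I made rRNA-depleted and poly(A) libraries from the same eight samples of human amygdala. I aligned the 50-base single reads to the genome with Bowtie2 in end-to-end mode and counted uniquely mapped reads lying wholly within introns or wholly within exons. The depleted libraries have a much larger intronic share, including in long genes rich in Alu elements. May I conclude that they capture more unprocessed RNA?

Intronic reads arise largely from nascent transcripts, which rRNA depletion retains and poly(A) selection mostly loses. Such reads can create false junctions when STAR or HISAT2 splits them between similar nearby repeats. Your aligner, Bowtie2, does not make spliced alignments, so it cannot invent introns and there are no junctions to screen.

Go ahead with the usual comparison. Calculate intronic/(intronic + exonic) counts for each library, and compare the two preparations within each sample using a paired test. A consistently higher fraction supports your reading that depletion captures more unprocessed RNA.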